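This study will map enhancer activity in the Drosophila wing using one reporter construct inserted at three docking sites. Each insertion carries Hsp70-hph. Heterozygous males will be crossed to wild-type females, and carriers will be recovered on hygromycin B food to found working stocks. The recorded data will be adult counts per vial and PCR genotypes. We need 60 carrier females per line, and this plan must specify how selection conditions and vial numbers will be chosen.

Adult counts on drug food reflect both who inherited the resistance gene and whether they expressed enough of it. Basal Hsp70 activity can support G418, puromycin and blasticidin selection yet fail for hph, and expression varies with insertion site. A dose series at 25°C alone could therefore offer only dead carriers or surviving non-carriers. We will calibrate induction and dose together for each line.

**Design.** The intended cross and matched non-carriers will each receive a dose series, including vehicle, with and without heat shock, in four vials per condition.

**Food.** We will dry 8 mL per vial overnight, make about 20 holes three-quarters deep, add 160 µL of aqueous drug at 50 times the final concentration, and allow 48 hours for absorption.

**Induction.** Three pairs will enter each vial on day 0 at 25°C. After 24 hours, and again on days 3, 5 and 7, heated vials will spend 30 minutes in a 37°C bath, submerged three-quarters to help the parents survive, before returning to 25°C. Parents will then be removed, and emerging adults counted through day 21.

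**Analysis.** Relative survival will be adults on drug divided by adults on vehicle under the same heat treatment, which keeps heat losses separate from drug losses. We will select the lowest dose that kills all non-carriers while leaving the cross near 50%, with every survivor PCR-positive. Much lower values will suggest insufficient induction or excess drug.

**Scale.** Expected carrier females per vial will equal heated vehicle yield × 1/4 × the fraction of carriers surviving the drug. We will divide 60 by this figure and add spares for missed virgins and infertile crosses.

**Limits.** The hygromycin evidence rests on one cassette at one site, and the schedule is not a proven optimum. Our unheated vials will show whether any line can do without induction.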